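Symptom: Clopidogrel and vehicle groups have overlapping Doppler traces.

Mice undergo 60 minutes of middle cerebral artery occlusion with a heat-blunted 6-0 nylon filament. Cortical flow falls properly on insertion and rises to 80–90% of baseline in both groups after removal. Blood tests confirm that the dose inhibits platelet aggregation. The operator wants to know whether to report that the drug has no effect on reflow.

Likely cause: Removing bare nylon restores so much flow that a benefit has little room to appear.

Remedy: Repeat with collagen-coated filaments to encourage thrombosis that persists after removal. Dip blunted, disinfected tips repeatedly into 1 mg/ml fibrillar collagen and air-dry, depositing about 5 µg apiece. Verify the load by dividing a batch's dry mass gain by its count.

Check: Controls should regain only around a third of baseline. This figure is tentative, so confirm a sustained deficit against equally sized bare filaments in vehicle mice before retesting clopidogrel.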